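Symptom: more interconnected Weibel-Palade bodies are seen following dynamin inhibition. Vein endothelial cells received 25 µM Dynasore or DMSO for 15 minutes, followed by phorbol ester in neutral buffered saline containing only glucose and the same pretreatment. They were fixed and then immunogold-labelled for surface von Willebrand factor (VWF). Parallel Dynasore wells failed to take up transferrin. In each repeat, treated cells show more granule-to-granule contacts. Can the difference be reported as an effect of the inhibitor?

Yes, the ordinary comparison with DMSO is appropriate. Labelling becomes a concern when living cells secrete into anti-VWF antibody while another treatment slows release. Cytochalasin illustrates this: by itself it keeps fused granules open for minutes with no rise in cumulative fusion, whereas with antibody the rise is large. The likely reason is that trapped VWF holds up clathrin-mediated membrane recovery. Acidic medium can also obstruct release.

Your stimulation buffer was neutral and contained no antibody, and labelling began after the cells were fixed. That cause is absent, so there is no need to repeat the experiment with different labelling.

Finish the analysis as planned. Using serial sections, count gold-positive granules and determine what fraction have clear membrane contact with another. Subtract the DMSO fraction from the Dynasore fraction within each repeat, and give the average difference with its uncertainty.

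The transferrin result confirms that endocytosis was inhibited, and more cumulative fusion is expected when retrieval is blocked. State that contacts are an indirect measure, and avoid claiming that fusion machinery accumulated, since you have not measured it.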